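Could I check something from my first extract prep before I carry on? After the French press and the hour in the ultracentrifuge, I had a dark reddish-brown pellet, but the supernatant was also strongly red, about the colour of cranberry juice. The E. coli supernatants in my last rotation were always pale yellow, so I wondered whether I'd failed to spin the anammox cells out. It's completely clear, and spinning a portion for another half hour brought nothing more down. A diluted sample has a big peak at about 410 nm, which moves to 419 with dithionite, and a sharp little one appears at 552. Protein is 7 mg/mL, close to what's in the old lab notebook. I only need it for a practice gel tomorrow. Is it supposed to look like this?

Yes, that is just how a good anammox extract should look. The cells are packed with soluble c-type cytochromes, including hydrazine synthase, hydrazine dehydrogenase and other HAO-like proteins, which stay in the supernatant and colour it red. E. coli makes far less of this kind of protein, hence the pale yellow you're used to.

Your spectrum confirms it. A peak at 410 nm that moves to 419 with dithionite, along with a sharp new band at 552, is the classic signature of cytochrome c being reduced. The clear liquid and empty second spin show that the centrifugation worked, and your protein concentration agrees with the notebook. The pellet is reddish-brown because the membranes and any unbroken cells contain heme too.

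For tomorrow, load about 10 to 20 µg per lane for Coomassie staining. Mixing 10 µL of extract with 20 µL of water and 10 µL of 4× sample buffer gives 1.75 mg/mL, so heat that for five minutes at 95 °C and load 10 µL. Expect lots of bands, with a few very strong ones.

The extract will be fine for this on ice in the cold room overnight, and you can freeze the rest in aliquots at −80 °C.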